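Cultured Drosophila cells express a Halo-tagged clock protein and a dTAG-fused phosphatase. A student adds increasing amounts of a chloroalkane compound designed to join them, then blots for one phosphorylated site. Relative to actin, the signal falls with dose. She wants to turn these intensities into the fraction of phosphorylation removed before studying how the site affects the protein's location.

Phospho-signal is P = aNf, where N is target abundance, f its phosphorylated fraction and a a detection constant. Halving either N or f halves P, and chloroalkane bridges can lower N alone. Actin cannot reveal this.

Total-target signal is T = bN, with b another constant, so P/T cancels abundance. Therefore:

Fraction removed = 1 − (P/T in treated cells)/(P/T in vehicle).

Credit recruitment only if removal requires compound and active phosphatase, using inactive-enzyme and tag-only cells for comparison. If T falls while P/T holds, keep the enzyme and test a non-covalent bromoTAG-dTAG bridge likewise.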